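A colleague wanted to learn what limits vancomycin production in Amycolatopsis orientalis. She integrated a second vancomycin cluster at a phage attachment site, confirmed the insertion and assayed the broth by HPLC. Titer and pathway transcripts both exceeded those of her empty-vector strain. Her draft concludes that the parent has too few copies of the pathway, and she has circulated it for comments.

Titer can reflect where a cluster sits as well as how many copies exist, and so can transcript levels. Relocating one copy sometimes reproduces the entire two-copy gain and sometimes adds nothing. She should delete the native cluster, place a single copy at that attachment site, and ferment independent clones beside her current strains. Matching the two-copy titer would show that relocation suffices, whereas matching the empty-vector titer would support dosage. The scant reports conflict, so this needs checking in her organism. For now, her draft should allow either cause or both.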